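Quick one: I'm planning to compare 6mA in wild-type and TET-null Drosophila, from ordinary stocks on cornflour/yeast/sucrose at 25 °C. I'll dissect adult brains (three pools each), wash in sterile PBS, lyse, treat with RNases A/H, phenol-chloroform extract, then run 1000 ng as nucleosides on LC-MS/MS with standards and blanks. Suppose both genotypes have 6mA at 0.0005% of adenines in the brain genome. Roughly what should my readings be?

I'll start with the fly's contribution. Your 1000 ng contains roughly 0.9 nmol of dA, so 0.0005%, or 5 ppm, is about 4.5 fmol of 6mA. A sensitive instrument can measure that, but very little bacterial DNA would match it. At 1–2% adenine methylation, about 0.3–0.5 ng doubles the reading.

Could that much get through? Dissection and washing should remove most gut and cuticle bacteria, and blanks containing all the enzymes will expose reagent DNA. What concerns me is Wolbachia, which infects a substantial fraction of ordinary stocks and lives inside cells, including those of the brain. Washing cannot remove it, nor can bleaching embryos, and its DNA will copurify without appearing in any blank.

Setting the amounts side by side, a diploid fly nucleus has roughly 200 million adenines, giving about 1,000 6mA residues. A Wolbachia genome has roughly 800,000 adenines. I don't know its methylation level in your flies, but an illustrative 0.1–1% gives 800–8,000 residues per bacterium. One bacterium per one to ten brain cells could therefore double the signal, and that is a plausible load. Because infection is maternally inherited, separately maintained stocks can differ, and an infected TET-null stock would look as though it had lost a demethylase.

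So I'd expect about 0.0005%, or 4–5 fmol, in both genotypes only if both are free of Wolbachia. An infected stock will probably read higher, possibly severalfold, and I can't predict your readings without knowing their infection status. Test both stocks by wsp PCR and check the brain DNA by bacterial 16S qPCR. If either carries Wolbachia, treat both with tetracycline, allow a few generations of recovery and confirm clearance before comparing them.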